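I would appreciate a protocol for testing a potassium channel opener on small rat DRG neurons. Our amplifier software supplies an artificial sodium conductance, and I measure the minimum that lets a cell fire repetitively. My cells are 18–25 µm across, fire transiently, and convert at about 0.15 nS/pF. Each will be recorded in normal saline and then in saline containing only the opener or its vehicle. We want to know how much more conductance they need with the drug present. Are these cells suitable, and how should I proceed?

Yes, use your small neurons. They are a poor choice when the aim is to measure a fall in this threshold, as with acute inflammatory mediators, because they start near their tipping point and have little distance left to drop. Larger cells give more signal in that experiment. You are applying only an opener and looking for a rise, which a low starting value does not restrict.

1. Select small cells that fire transiently and can be converted at baseline. Record diameter and capacitance, and assign drug or vehicle at random.
2. Use the same temperature and virtual channel kinetics throughout.
3. Set the membrane to −65 mV. With two-second current steps, find rheobase to within 50 pA.
4. Increase the conductance gradually, rechecking rheobase at each level, until rheobasic stimulation produces more than three spikes. Divide this conductance by capacitance.
5. Apply the opener or vehicle and let the response settle. The opener may hyperpolarise the cell, so note the resting potential and then return it to −65 mV.
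6. Repeat the search, using the rheobase found in this condition. If the clamp becomes unstable before the cell converts, record the highest stable value as a lower bound. Keep that cell and treat its value as censored, since dropping it could remove your strongest responses.
7. Wash out and measure again where the recording allows, to see whether the effect reverses.
8. Calculate the rise as during minus before for each cell. Compare drug with vehicle, accounting for baseline. The vehicle group also tells you how much the measurement drifts.

Run a short pilot to estimate the standard deviation of the changes. For 80% power at the 5% level, you need about 16 × (SD/d)² cells per group, where d is the smallest extra rise you care about. Add some spare recordings for lost seals, and report your conclusion as applying to small neurons.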